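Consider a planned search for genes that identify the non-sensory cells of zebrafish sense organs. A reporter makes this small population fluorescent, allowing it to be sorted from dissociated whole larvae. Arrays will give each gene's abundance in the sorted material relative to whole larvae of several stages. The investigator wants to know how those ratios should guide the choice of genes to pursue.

Choose candidates from at least the first 150 or so ranks and locate them by whole-mount in situ hybridization. The reason follows from how the ratio is built.

Let target cells supply fraction a of sorted RNA and fraction b of reference RNA. A gene with abundance T in those cells scores approximately aT/(bT + E), where E is the contribution of other tissues to the reference. Expression elsewhere therefore masks a target gene.

A pancreas-only gene scores p/q, where p and q are the pancreatic shares of the sorted and reference RNA. It wins whenever p/q exceeds the target gene's score. Pancreatic enzymes can indeed lead such lists, with real markers around rank 100 or beyond. Perhaps co-sorted cells increase p, or perhaps young reference animals reduce q and magnify normal carry-over.

Before profiling, measure elastase 2 by qPCR in the sort and in both same-age and mixed-stage larvae. Adopt the same-age reference if it removes the enrichment. Since no ratio identifies the contributing cells, withhold the name of marker until staining does.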